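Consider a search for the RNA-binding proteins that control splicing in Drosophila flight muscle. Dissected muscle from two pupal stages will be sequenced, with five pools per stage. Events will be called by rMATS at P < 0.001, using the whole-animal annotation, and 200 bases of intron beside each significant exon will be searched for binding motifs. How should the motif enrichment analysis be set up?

Enrichment inherits whatever is wrong with its input, and this input is selected from a reference covering many tissues besides the one measured. Under such conditions, a statistical test may assign a real change to a structure that is absent. The probable reason is that structures with common parts also have reads in common.

In the fly, a neuronal or testis isoform could define an event whose counts come from muscle transcripts. The introns beside it would then enter the search as sites of muscle regulation. They might dilute a true motif, or suggest a regulator belonging to another tissue. How often this happens in flies has to be established from the data.

The exon set must therefore be verified first. Unexpressed isoforms expand the templates that rMATS tests, and can lengthen its output with true and false events that a stringent P value won't fully separate. Analyse the same alignments with both the whole-animal file and one limited to isoforms supported at either stage, avoiding aggressive pruning. For every call, seek each whole path in muscle long reads, or require split reads on both inclusion junctions and the skipping junction, with stages pooled. Record the unsupported fraction. Build the foreground from supported events, and the background from unchanged exons passing the same checks. As the filter is unvalidated, confirm by RT-PCR several exons carrying the leading motif.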